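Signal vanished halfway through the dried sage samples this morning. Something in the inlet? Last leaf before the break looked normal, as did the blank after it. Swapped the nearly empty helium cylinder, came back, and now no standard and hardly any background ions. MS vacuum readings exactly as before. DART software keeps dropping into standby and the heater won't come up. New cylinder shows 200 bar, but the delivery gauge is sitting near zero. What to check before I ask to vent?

Don't vent. Helium isn't getting through the regulator, so the DART's gas interlock is keeping the heater off. Unchanged vacuum argues against a blocked inlet.

1. Check that the cylinder valve is open, since the gauge can show trapped pressure.
2. Wind the regulator knob clockwise to your usual delivery pressure, typically about 5 bar (check the manual). It was probably backed off during the swap.
3. Open any outlet valve and leak check the connection.
4. If delivery stays at zero, reset any changeover or excess flow valve. Failing that, close the cylinder, release the pressure and swap regulators.

Once gas flows, purge for a few minutes, clear the fault and reheat. Run a blank, your standard and the last good leaf, then carry on.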